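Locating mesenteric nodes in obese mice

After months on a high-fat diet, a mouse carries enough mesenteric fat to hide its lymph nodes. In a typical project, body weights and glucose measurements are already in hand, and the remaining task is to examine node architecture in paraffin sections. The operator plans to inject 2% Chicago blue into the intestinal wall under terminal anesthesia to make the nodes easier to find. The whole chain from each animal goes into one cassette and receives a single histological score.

The whole chain is collected and scored as one specimen. The dye therefore has only to distinguish nodes from fat, and Chicago blue is an appropriate choice.

Tracer selection becomes critical when a short intestinal segment must be matched to a particular node. At 2%, Chicago blue and Evans blue travel along the gut, lymphatics and nodes, making that segment's drainage appear too broad. Such work calls for Chinese calligraphy ink, which remains local and still drains, whereas India ink and graphite show no visible drainage from the mouse subserosa. Here no node is attributed to any segment, so spread cannot distort the result and may help to reveal more of the chain.

The usual procedure applies.

1. Confirm surgical anesthesia, keep the animal warm, and open the abdomen along the midline.
2. Lift the intestine onto gauze moistened with warm saline. Use the caecum as a landmark and fan out the mesentery gently.
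3. Hold a fine needle, such as a 29G, parallel to the bowel surface with the bevel upward, and inject about 10 µl of dye beneath the serosa. A small blister shows that the tip is outside the lumen.
4. Repeat at a few sites along the intestine, since different regions feed different parts of the chain.
5. Wait a few minutes, then follow the blue vessels toward the mesenteric root.
6. Note the extent of the chain, euthanize the animal by the approved method, and remove the chain in one piece.
7. Inspect the remaining fat under magnification, because an unstained node can still be present.
8. Trim the specimen, place it in its cassette, and fix it as usual.

Use the same injection and collection routine in every diet group. The first sections will confirm that the tissue recovered is nodal and that its architecture has been preserved.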